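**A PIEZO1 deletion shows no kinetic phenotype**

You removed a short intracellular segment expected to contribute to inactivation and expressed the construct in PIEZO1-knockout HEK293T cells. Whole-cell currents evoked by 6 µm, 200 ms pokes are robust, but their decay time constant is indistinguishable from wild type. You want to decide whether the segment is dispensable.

**Possible cause:** The cell yields beneath the probe, and force can fall by more than half within the hold. Channels probably close from unloading, which obscures lost inactivation. Poking more cells preserves that bias.

**Remedy:** Retest the deletion and wild type under cell-attached pressure clamp at −60 mV in high-potassium solution.

1. Deliver 500 ms steps to −80 mmHg in 5 mmHg increments, allowing full recovery.
2. Plot peak against suction and select three pressures near the plateau.
3. Average peak/end current across them. A drop from about 5 towards 2 suggests impairment.
4. To distinguish inactivation from patch adaptation, record a −60 mmHg test, rest, then repeat it directly after 500 ms at −20 mmHg. A mutant retaining more of its peak than wild type inactivates less.

**Reporting:** Call stretch-evoked inactivation normal only when both measures match controls. Until then, state that poke-evoked decay was not detectably changed and leave the segment's role open.

**Local check:** Not every laboratory sees this discrepancy. Measure an established inactivation mutant with each stimulus to gauge yours.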